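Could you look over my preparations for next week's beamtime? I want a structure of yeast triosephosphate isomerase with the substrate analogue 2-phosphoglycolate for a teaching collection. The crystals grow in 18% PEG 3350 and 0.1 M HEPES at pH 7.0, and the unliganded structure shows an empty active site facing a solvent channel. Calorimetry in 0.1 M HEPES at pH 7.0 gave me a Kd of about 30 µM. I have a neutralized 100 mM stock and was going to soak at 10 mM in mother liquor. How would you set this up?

Your ordinary soak is the right experiment. Charged analogues cause trouble when crystals grow at a pH where binding is weak, since affinity can change about a hundredfold across two or three units. In that case I would measure inhibition against pH and move the crystals into a concentrated buffer at the best value. But your calorimetry used the same buffer and pH as your crystallization, so you already know that the compound binds there.

1. Prepare fresh mother liquor at pH 7.0 containing 10 mM ligand, without diluting the PEG. The fraction bound, [L]/([L] + Kd), comes to 10/10.03. That is optimistic for a crystal, but you have a wide margin.

2. Soak several crystals, starting with about 15 minutes. Shorten the time if they crack or diffract poorly.

3. Pass them through the same solution supplemented with cryoprotectant, still at 10 mM ligand, and cool them promptly.

4. Calculate an omit map and look for the entire molecule. An isolated tetrahedral peak could be free phosphate.

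There is no reason to spend crystals on a pH transfer.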